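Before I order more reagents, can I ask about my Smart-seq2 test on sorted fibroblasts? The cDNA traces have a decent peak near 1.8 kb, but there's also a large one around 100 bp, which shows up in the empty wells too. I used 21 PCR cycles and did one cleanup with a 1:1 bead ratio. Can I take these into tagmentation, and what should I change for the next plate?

Yes, but clean them again first. The 1.8 kb peak indicates good cDNA, while the 100 bp peak is almost certainly primer dimer, which inflates quantification and wastes reads.

Repeat the cleanup at 0.7 to 0.8:1, rerun a few wells, and requantify before tagmentation. If the small peak remains prominent, do one more round. Avoid overdrying the beads, which costs you long cDNA.

For the next plate, use 0.8:1 from the start and try 18 or 19 cycles, usually enough for fibroblasts. If dimers persist, test half the oligo-dT and ISPCR primer concentrations in a few wells, alongside empty wells and a 10 pg RNA control.

Since you're ordering anyway, get the TSO, oligo-dT and ISPCR primers with 5′ biotin to reduce concatemers, and store the TSO in single-use aliquots at −80°C.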